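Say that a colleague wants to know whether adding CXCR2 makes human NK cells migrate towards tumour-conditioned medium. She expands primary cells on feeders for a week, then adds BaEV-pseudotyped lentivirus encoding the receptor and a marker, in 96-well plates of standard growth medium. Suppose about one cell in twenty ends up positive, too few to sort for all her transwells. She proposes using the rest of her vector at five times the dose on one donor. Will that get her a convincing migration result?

Her migration result depends on having enough receptor-bearing cells from several donors. The proposed dose would only about double the positive fraction and leave nothing for replication. Using unsorted cells would not rescue it, since the unmodified majority could mask a response.

She should keep the BaEV vector and raise the medium's viscosity from around 0.8 to 3 centipoise (cP) with methylcellulose. In expanded NK cells, that improves transduction some five to eight times, with no detectable cost to viability or cytotoxicity. It beats most commercial enhancers, and combining them with it brings no extra benefit.

1. Make a 3% solution of 56 kDa methylcellulose in IMDM.
2. Establish what percentage gives 3 cP, since overshooting loses some of the gain. Use published figures for this grade, or measure flow times in a capillary viscometer at 37°C and estimate cP as 0.69 × sample time / water time.
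3. Multiply the final well volume by that percentage and divide by 3 to get the volume of stock. Include the liquid arriving with cells and vector in the total.
4. Combine stock, vector and 100,000 day-seven cells in about 200 µL with 100 U/mL IL-2. Keep her original, non-saturating dose, and plate some of the same donor's cells in standard medium alongside.
5. Leave them for 24 hours, as 48 is no better. Wash with warm medium and put them back into expansion.
6. Count viable marker-positive cells on day nine. Earlier expression would lead her to overestimate how many transwells she can fill.

Should yield fail to improve, she should check the viscosity and test neighbouring concentrations before going back to her old medium. Once it improves, she should repeat across donors and trim the dose. She can then sort CXCR2-positive cells and compare their migration with that of marker-only controls transduced in the same way.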